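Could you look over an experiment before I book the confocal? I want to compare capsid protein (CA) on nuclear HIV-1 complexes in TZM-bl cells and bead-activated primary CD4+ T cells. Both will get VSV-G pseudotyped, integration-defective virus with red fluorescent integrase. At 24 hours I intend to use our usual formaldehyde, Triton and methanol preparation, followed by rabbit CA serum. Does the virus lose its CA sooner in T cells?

Add a PF74 pulse, or the preparation itself will make the T cells seem to uncoat sooner. Methanol is enough to expose nuclear CA in TZM-bl cells. In activated CD4+ T cells it leaves the signal faint or missing, even with polyclonal serum, and so does PF74 by itself.

Treat the live T cells with 15 µM PF74 between hours 22 and 24. Follow with 4% formaldehyde for 15 minutes, 0.5% Triton X-100 for 10 minutes and ice-cold methanol for 10 minutes. Handle the TZM-bl cells the same way so the samples match.

Outline spots in three dimensions using integrase, and express CA relative to glass-bound virions in a DMSO control. Compare integrase spots per nucleus with that control too, because any losses could bias what remains. Expect strong nuclear staining, but don't convert it into CA per capsid, since several capsids can share a spot.

PF74 can shift and open capsids, so reserve drug-free wells for location, integrity and DNA exposure. Base your CA comparison on the wells given both treatments.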